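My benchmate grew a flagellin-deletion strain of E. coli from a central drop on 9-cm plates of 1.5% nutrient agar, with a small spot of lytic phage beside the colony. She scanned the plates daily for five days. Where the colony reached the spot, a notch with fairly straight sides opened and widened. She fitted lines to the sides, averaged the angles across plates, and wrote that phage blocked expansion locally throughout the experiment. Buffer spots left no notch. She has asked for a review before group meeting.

Her analysis is appropriate, and she can present it as it stands.

A widening sector deserves suspicion when the bacteria are swimming up an attractant gradient in soft agar. There, killing leaves attractant unused, the neighboring fronts turn toward it, and the gap can close at a distance greater than a standard dish allows. An early angle then exaggerates lasting clearance.

These cells have no flagella, and they sit on hard agar. The colony edge advances because cells grow and push one another, so they cannot swim toward whatever remains in the notch. That concern gives her no reason to repeat the work on oversized plates or to build a chemotaxis model.

Fitting the two sides and taking one angle per plate is the usual measurement, and the buffer spots show that placing a drop did not itself produce the notch. For the slide, she should show each plate's angle, the mean with its confidence interval, and a control image. Her statement is properly limited to the five days she observed.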